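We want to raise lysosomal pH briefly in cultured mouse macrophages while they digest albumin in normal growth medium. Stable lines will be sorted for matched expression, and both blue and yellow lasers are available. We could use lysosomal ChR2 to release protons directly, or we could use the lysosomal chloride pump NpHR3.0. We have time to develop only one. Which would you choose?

Uneven expression often spoils such experiments, but your sorting should deal with it.

The direct route involves making a membrane leakier while its pump continues to run. Pumps that build up charge partly stall themselves, so a new conductance can release the brake and deepen the very gradient it was meant to drain.

Your macrophages will be running V-ATPase as they digest. In HEK293T cells, ChR2 lowers lysosomal pH, probably through that release. If macrophages behave similarly, which needs checking, you would interpret the effects of extra acid as the effects of losing it.

I would develop NpHR3.0. In HEK293T cells it raises pH without drugs, whereas ChR2, for all its proton permeability, does so only after the pump is inhibited. Pair mCherry-tagged NpHR3.0 with lysosomal pHluorin, drive it at 594 nm, and image with weak 488 nm light. Before making stable lines, look in a small batch for brightening over roughly one to three minutes, with no change in equally illuminated cells lacking the opsin.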